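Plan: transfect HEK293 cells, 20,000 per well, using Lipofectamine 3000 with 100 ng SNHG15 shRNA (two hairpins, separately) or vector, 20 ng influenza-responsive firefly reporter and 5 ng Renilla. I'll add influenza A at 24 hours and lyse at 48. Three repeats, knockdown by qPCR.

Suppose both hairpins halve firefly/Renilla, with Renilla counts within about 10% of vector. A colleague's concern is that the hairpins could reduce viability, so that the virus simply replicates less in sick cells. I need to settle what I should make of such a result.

The three plasmids travel in the same lipid complexes, so I expect them to end up largely in the same cells. Those cells make Renilla using host machinery, and make firefly when viral polymerase and nucleoprotein copy and transcribe the reporter RNA. Untransfected cells contribute to neither signal, so healthy bystanders cannot conceal damage to the cells carrying the hairpin.

If those cells died, detached or translated poorly, Renilla would be lost from the lysate too. Halving firefly through general sickness should produce a substantial fall in raw Renilla, and any shared loss would cancel in the ratio. Could enzyme made earlier hide a late decline? Ordinary Renilla turns over on a scale of hours, and the plasmid is still being expressed during the second day, so the count substantially reflects the infection period. With Renilla within 10%, firefly itself has fallen to about 45–55%. A subtle stress that affects only the virus remains conceivable, but nothing here points to it.

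I also wonder whether the hairpins hit another transcript or provoke interferon. Two different sequences giving the same effect, with confirmed knockdown, make a shared off-target unlikely. HEK293 cells respond weakly to transfected DNA, and short hairpins are usually poor interferon inducers, although a non-targeting hairpin would be a closer control than empty vector.

Provided qPCR confirms knockdown, I would read this as SNHG15 depletion roughly halving influenza-driven reporter expression, consistent with SNHG15 supporting infection. Reduced viability is an unlikely explanation, and the raw Renilla counts are what I would show your colleague. The assay does not say which step, from entry to polymerase activity, is affected, or how much infectious yield changes.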